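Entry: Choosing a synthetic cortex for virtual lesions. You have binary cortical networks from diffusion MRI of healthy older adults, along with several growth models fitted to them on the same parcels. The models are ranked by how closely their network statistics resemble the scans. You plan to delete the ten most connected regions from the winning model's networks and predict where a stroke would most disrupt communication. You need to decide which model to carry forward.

The natural first move is to take the lowest max(KS), the largest gap between cumulative distributions of degree, clustering, betweenness and edge length. That can leave you lesioning the wrong regions.

Cause: The score mostly rewards short-range structure. Relocating short edges at similar length disturbs clustering, probably by breaking triangles. Relocating long edges costs less, although it does more to change which regions are hubs. Your predictions therefore rest on the edges the score checks least.

Remedy:

1. Measure placement before deleting anything. Calculate recovery, shared edges divided by empirical edges, below 30 mm, from 30 to 90 mm and above 90 mm. Add the fraction of generated edges that are false in each band, and the rank correlation between modeled and observed regional degrees. A well-scoring model may miss nine in ten long edges or more.
2. Learn the score's scale. Progressively replace empirical edges with absent ones of similar length, moving each once. Run shortest-first, longest-first and random orders about 30 times each, averaging all four KS components and degree correlation.
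3. Fit two controls, one using distance alone and one using similarity between spatially smoothed random maps. If they tie with your model, its score does not establish its mechanism.
4. Compare real participants in pairs at matching parcellation and density. Require the model to reach their range on both max(KS) and degree correlation.
5. Within 10 mm distance windows, compare how often the rule's most probable edges exist with the window's connection density. If long edges are at chance, change the rule. Reranking its outputs is unlikely to repair the hubs.

If no model places long edges and hubs adequately, lesion the empirical networks instead. This guidance covers binary human cortex, and the rewiring evidence is narrow, so take your magnitudes from step 2.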